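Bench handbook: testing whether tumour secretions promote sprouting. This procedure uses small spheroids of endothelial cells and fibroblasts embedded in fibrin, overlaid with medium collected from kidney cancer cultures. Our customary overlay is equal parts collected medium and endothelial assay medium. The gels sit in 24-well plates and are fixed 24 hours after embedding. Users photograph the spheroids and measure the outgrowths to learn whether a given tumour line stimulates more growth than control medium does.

Use the customary equal-parts overlay. Cutting conditioned medium to about one-third matters when self-assembled vessels must remain perfusable for around a week, because heavier doses drive continued sprouting and widening that make flow unreliable. These gels are fixed after a day, nothing has to travel through them, and sprouting is the response being measured.

1. Seed the same number of tumour cells in the same volume for each collection, and harvest after the same interval. This keeps differences in handling from masquerading as differences between lines.

2. Incubate a flask of identical medium without cells alongside them. Serum and base medium can affect outgrowth, so the control needs to share both.

3. Centrifuge the collected media and keep the supernatants. Stray tumour cells and debris would otherwise settle on the gels and interfere with the assay.

4. Embed similarly sized spheroids, well apart, and let the fibrin set. Even sizing makes lengths comparable, while spacing lets you assign each sprout to its source.

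5. Combine each supernatant 1:1 with assay medium, matching final supplement concentrations, and add equal volumes to the wells. The secreted material should be the main thing that varies.

6. Include wells given VEGF as a positive control. They show whether the endothelial cells can respond if the tumour samples appear inactive.

7. Fix all wells at 24 hours and stain for an endothelial marker such as CD31. A common endpoint equalises growth time, and the stain separates endothelial sprouts from migrating fibroblasts.

8. Measure sprout number and total length per spheroid on coded images. Coding prevents expectations from influencing the tracing.

9. Average within each well, repeat with independent collections, and report the change relative to the cell-free control. Spheroids sharing a well are not independent replicates. Consistently greater outgrowth can be read directly as stimulation of sprouting.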